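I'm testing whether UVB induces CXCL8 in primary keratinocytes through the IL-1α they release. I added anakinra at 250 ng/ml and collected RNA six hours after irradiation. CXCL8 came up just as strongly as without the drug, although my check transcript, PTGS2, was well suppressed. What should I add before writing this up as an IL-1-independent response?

Most people would add replicates, but those cannot reveal whether the blockade was sufficient. CXCL8 may need so little IL-1α that it remains saturated after PTGS2 has fallen.

Instead, dilute recombinant IL-1α until CXCL8 induction vanishes at six hours. Take a dose that induces CXCL8 fully and covers plausible release after UVB, then increase anakinra, within nontoxic limits, until CXCL8 itself stays near baseline. Repeat the irradiation at that concentration, including IL-1α wells with and without drug. Unless those wells confirm CXCL8 blockade, write that an IL-1 contribution cannot be excluded.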